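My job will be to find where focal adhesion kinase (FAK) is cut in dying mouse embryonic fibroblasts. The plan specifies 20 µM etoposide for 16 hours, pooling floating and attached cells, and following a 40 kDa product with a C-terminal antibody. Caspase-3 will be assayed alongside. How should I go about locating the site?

Losing detached, dying cells is the obvious worry, but pooling takes care of that.

What bothers me is that a product's size stands in for the event that made it. If another route gives the same size, the expected route gets the credit. In DNA mismatch repair assays, two nearby nicks can break unrepaired DNA into the very fragments used to score repair.

My second route is synthesis of FAK-related non-kinase (FRNK), which matches FAK from methionine 693 onward. I could spend months mutating sites and never remove the band.

Etoposide induces FRNK from an internal promoter while FAK is lost separately, so opposing bands, even with active caspase-3, won't establish a cut. I'll first ask whether the band needs FAK at all, by treating cells with an upstream exon disrupted and the FRNK unit intact. I'll also run RT-PCR for FRNK's unique first exon, a FAK-only region and a shared region, expecting induction, no change and an increase. I'll map sites only for a product that depends on full-length FAK.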